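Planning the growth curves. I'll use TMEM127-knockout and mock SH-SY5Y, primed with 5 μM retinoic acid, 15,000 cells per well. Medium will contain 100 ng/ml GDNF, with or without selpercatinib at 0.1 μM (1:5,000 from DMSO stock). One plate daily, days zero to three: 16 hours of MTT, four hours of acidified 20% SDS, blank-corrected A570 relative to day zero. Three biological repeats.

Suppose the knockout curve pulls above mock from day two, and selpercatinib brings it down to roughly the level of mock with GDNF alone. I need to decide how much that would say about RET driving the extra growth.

Your A570 measures total MTT reduction, so it reflects both cell number and metabolism per cell. RET signalling could raise either, and 16 hours of MTT may compress differences between the denser wells. A gap that widens after day-zero normalisation fits growth, and a day-three cell count would confirm that it means more cells.

Solvent could also lower the signal, but 1:5,000 is only 0.02% DMSO, roughly 25-fold below where growth effects usually become a concern. It won't plausibly erase the knockout's advantage.

Now imagine that the advantage had nothing to do with RET. Retinoic acid-primed mock cells also respond to GDNF, so selpercatinib could lower both curves, leaving the treated knockout near untreated mock by coincidence. The knockout would then keep its proportional lead over treated mock, an arm you already have.

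Since 0.1 μM selpercatinib is reasonably selective, the likeliest reading of your result is that the extra growth depends on RET kinase activity. Base that claim on the two treated curves. If they converge, RET accounts for most of the advantage, whereas if mock falls proportionally as far, you have shown only that both lines use RET.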